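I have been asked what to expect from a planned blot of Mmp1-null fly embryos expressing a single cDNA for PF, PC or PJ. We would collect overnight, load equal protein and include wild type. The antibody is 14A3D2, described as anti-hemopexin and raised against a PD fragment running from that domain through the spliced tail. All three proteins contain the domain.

My first impulse is to draw a band in every lane, but that takes a reagent's description as a guarantee for every variant. Binding depends on a small feature, and a variant can fit the description while lacking it. Sugar analysts find this with bovine testis galactosidase, which leaves a galactose-on-galactose cap in zebrafish eggs uncut even though the linkage is the advertised one.

For me, "hemopexin" is the advertisement, while the real requirement could lie in the tail. An isoform without the right piece would make expressing embryos look null, and I would blame the transgene.

I need to lay each protein sequence against the full immunogen. PF is just another name for the PD and PG protein, so it should react. PC keeps about 30 residues of that tail, and PJ lacks them. Alignment leaves both uncertain, but the antibody is known to see PC and miss PJ, which probably puts its epitope in that stretch. I will predict bands for PF and PC and none for PJ, and run a duplicate blot with a common-domain antibody to learn whether PJ is being made.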